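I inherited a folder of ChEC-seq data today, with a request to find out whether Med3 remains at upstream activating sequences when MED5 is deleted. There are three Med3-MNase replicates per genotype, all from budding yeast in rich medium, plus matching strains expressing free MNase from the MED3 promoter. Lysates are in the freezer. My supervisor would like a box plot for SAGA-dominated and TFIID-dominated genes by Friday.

My instinct is to divide by free MNase, but that assumes the control is indifferent to the deletion. It has a promoter too, and Mediator mutations change transcription. More enzyme or more open chromatin could raise its upstream signal even at equal depth. A k-fold rise in the control alone would take log2(k) off my enrichment with no Med3 leaving.

So I'll blot the lysates for both constructs and superimpose the scaled controls. If either differs across genotypes, I need background from inside each library. Transcription end sites should serve, since they are open and Mediator shouldn't sit there.

I'll count U over 500 bp upstream of each transcription start, minding strand, and T over 500 bp centered on the end site. With consistent replicates averaged in counts per million, I'll plot E = log2(U/T) and report mutant minus wild type. I'll drop genes where low T makes replicates erratic, then rerun without ends overlapping bound neighboring promoters.

Free MNase gets its own boxes and stays out of the fusion's arithmetic. If they move as far as Med3's, I can't claim a binding change. Support for this scoring is thin, so I'll stick to gene sets and suggest ChIP confirmation.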